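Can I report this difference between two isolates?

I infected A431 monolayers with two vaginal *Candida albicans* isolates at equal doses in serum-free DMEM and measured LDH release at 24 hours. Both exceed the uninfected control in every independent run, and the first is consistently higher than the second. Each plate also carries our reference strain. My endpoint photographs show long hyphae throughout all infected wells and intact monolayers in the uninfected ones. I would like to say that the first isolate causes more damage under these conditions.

Rejecting these plates because they contain DMEM would waste a valid comparison. That medium misleads when vaginal isolates stay as yeasts or short germ tubes, as most do, and so appear harmless beside the reference. Such cases call for serum-free, phenol red-free RPMI-1640. Your photographs, however, show long hyphae from both isolates, and both give repeatable damage above background.

Go ahead with the usual analysis. For each plate, calculate 100 × (isolate − uninfected)/(reference − uninfected). Report the difference with its variation across independent runs, and state the medium you used.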